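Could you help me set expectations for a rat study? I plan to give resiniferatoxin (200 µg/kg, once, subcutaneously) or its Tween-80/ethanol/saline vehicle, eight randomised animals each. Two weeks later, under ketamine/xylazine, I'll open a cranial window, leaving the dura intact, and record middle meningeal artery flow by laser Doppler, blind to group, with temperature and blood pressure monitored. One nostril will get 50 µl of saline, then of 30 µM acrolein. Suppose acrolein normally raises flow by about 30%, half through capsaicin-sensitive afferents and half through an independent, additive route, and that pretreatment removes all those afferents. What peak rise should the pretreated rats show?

On your assumptions, the 30% response consists of 15 percentage points from capsaicin-sensitive afferents and 15 from the other route. Because the two add independently, removing the first leaves the second intact, provided that the artery can still respond and the baseline is comparable.

The main thing to consider is whether resiniferatoxin could impair the vessel itself. Some arterial smooth muscle expresses TRPV1, and a systemic dose has acute cardiovascular effects, so a weakened artery could masquerade as lost neural input. However, to reduce the remaining response from 15% to 10%, it would have to lose a third of its responsiveness and still be impaired two weeks after a single injection. The lasting action of resiniferatoxin falls mainly on sensory neurons rich in TRPV1, while its acute vascular effects should be long over. Dilator machinery in the vessel wall should remain functional, so a deficit that large is unlikely. Applying sodium nitroprusside to the dura at the end would check this directly.

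A shift in resting flow could also matter, since your result is a percentage of baseline and the lost afferents supply CGRP. But CGRP contributes much more to evoked dilation than to resting tone. Even a 10% lower baseline with the same absolute increase would only turn 15% into about 17%. Your pressure recording will reveal passive flow changes, and the saline application will show any response to the liquid itself.

Expect a peak rise of about 15% above baseline in the pretreated rats, against about 30% in the vehicle group, with little response to saline in either. The response should be halved, with the remainder reflecting the independent route.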